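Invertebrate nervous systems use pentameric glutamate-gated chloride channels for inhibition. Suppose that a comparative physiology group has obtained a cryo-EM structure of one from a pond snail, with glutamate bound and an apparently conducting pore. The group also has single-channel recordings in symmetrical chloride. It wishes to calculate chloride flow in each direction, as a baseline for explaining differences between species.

An open pore conducts only the ions that can reach it. In this family, much of the supply can pass through clefts between extracellular subunits, and a cryo-EM model may have these too narrow. Holding the published coordinates throughout can then reduce ion entry severalfold and make the channel seem to rectify. For chloride, entry into the cell is recorded as outward current.

The decisive measure is a long relaxation before any voltage is applied. Its support is slim and comes from cation channel work, so the control below is needed to judge its value here.

1. Settle the system for 5 ns with backbone restraints of 5 kcal/mol/Å². Remove them across 20 ns, and allow another 25 ns.
2. Simulate roughly four copies for 1 µs each, with free backbones and no field. Secure glutamate with distance restraints of roughly 0.25 kcal/mol/Å².
3. Monitor pore hydration, RMSD by domain, and the radii of the clefts, apical mouth and pore. Exclude the period of drift, which may exceed half the run.
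4. Before calculating currents, take two or more subsequent frames with hydrated pores and ordinary cleft widths. Never use a collapsed pore. Relaxing with only the pore held is an unproven alternative.
5. Anchor each backbone to its own frame at 5 kcal/mol/Å², and prepare the published model identically as the control.
6. Set the field to voltage divided by box height, for 0, ±100 and ±250 mV. Run each for 150 ns at least three times, and longer if passages are few.
7. Obtain current from net charge moved per unit time. Check both separately fitted slopes, and their ratio, against the recordings. Improvement may be partial, and one slope may overshoot.

Should puzzling asymmetry persist, trace lateral and apical paths, including ions that retreat from the vestibule through the pore. Its disappearance in a transmembrane-only model points to the deleted domains, although that model conducts too well. Mutating charged cleft residues checks the route at the bench.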